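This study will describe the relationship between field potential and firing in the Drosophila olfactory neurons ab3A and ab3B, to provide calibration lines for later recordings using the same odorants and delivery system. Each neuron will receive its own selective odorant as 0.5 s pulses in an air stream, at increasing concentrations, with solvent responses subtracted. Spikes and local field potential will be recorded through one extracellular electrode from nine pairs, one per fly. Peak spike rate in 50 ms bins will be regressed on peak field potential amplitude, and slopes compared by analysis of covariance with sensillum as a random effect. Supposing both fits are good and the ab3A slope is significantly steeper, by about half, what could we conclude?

The field potential reflects receptor current flowing through the resistance of the whole sensillum, so it does not identify the contributing neuron or report its membrane potential. Two equally excitable neurons could give different slopes if their currents couple differently to the electrode, or if their odorants arrive with different kinetics, since peak firing depends on how fast the response rises. These effects could account for the entire difference. They would, however, recur with the same odorants and delivery system, so they belong in the calibration.

A concentrated ab3B odorant might also recruit ab3A, adding field potential without B spikes and flattening the B line. Roughly a third of the field response would have to come from the wrong neuron. That is unlikely with selective odorants, and would be evident as large spikes in the same trace.

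Small B spikes could also be missed at high rates, but about a third would have to be lost. With the neighbour largely quiet, that is improbable, and losses concentrated at the top of the range would tend to bend the fit.

The supported conclusion is that, under these conditions, ab3A gains about 50% more peak firing per additional millivolt of field potential than ab3B. Each neuron therefore needs its own calibration line, valid over the tested range with the same odorant, pulse, binning and electrode placement. The result does not establish that ab3A is intrinsically more excitable, and the intended use does not require that.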